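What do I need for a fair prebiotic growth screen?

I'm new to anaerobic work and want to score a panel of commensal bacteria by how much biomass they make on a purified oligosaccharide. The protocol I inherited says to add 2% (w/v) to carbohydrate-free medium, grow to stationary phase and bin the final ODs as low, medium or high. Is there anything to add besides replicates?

Add a pilot that goes well below 2%. Your protocol treats surplus sugar as harmless, yet final biomass sometimes decreases at higher concentrations. The loss can approach half, enough to put a strain in the wrong bin. Simply picking a very low dose risks starving it instead.

Take a known utilizer and a few panel members through 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, changing nothing else. Include no-sugar and lactose controls. Read three independent cultures per condition over about three days, since the first plateau may be temporary.

Graph blank-corrected final density against dose, then choose two screening doses, one near the top of the curve. Anything scoring low or medium needs its own full series before the label sticks. Confirm its best yield in a fresh run and work out 1 − (screen OD / best OD) to see what the screen missed. Give both ODs, their doses and any change of bin.

Support for this effect comes from very limited work on 2′-fucosyllactose. The pilot tells you whether your substrate behaves similarly.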